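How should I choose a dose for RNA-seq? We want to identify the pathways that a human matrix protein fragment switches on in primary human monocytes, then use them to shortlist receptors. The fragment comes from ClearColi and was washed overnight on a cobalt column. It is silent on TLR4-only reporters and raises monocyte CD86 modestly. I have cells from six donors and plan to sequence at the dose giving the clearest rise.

Accepted answer: Clean the fragment with polymyxin B resin before choosing a dose, or your shortlist may describe bacterial contaminants. Stimulants that are probably lipoproteins can survive long washes and escape a TLR4 test. More donors would only make their signature more convincing.

Dialyze into phosphate-buffered 150 mM NaCl, pH 7.4, adjust to 1 mg/ml and reserve some. For each milligram, wash 200 µl of resin twice in endotoxin-free PBS, then tumble it with the protein for 8 hours at room temperature. Take off the beads, sterile-filter and quantify again. This recipe has little validation, so pilot it for stability and yield.

Next, run concentration-matched dilutions of reserved and cleaned material on THP-1 NF-κB reporters carrying extra TLR4, MD2 and CD14. CD14 probably amplifies the contaminant signal, and a good synthetic lipopeptide response does not qualify a line without it.

Choose your sequencing dose within the range where cleaned material reads like buffer, and retest CD86 there. Because removal may be incomplete, also sequence monocytes given an identically processed empty-vector preparation.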